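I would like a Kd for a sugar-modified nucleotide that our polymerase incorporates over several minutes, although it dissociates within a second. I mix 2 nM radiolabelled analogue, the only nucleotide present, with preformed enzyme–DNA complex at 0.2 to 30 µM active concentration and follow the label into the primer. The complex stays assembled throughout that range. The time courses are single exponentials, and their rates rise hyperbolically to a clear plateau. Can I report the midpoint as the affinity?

Yes, the standard analysis suits this experiment. The midpoint of a slow polymerase reaction becomes suspect when nucleotide is raised to high concentrations, often millimolar. There, a second molecule may bind weakly and speed up chemistry, pushing half-saturation above the net Kd without visibly spoiling the hyperbola.

Your nucleotide starts at 2 nM in every tube, and you vary the enzyme–DNA complex, which is always in at least hundredfold excess. Essentially no complex will carry two nucleotides, so that route cannot shape your curve. Release is also much faster than incorporation, which lets binding equilibrate before reaction.

Fit kobs = kmax[ED]/(Kd + [ED]), where [ED] is the active enzyme–DNA concentration. You can use its total concentration, because the trace analogue occupies a negligible share. Check the residuals and give confidence intervals for both parameters as you normally would.

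Report the midpoint as the net Kd, which includes any equilibrated enzyme closure, and state the DNA, temperature and magnesium concentration. You do not need a separate fluorescence study for this purpose.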